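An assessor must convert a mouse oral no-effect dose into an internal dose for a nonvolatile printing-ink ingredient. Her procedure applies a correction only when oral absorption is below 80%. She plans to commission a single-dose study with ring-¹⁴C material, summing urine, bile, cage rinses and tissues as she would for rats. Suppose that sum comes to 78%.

**1. Would that justify the correction?**

No. The sum omits exhaled label, and two more percentage points would change her decision.

**2. Would negligible exhalation in rats settle it?**

No. B6C3F1/N mice exhale a few percent of oral ring-labelled dithiobisbenzanilide as CO₂, while rats exhale almost none. Her ingredient needs its own measurement in mice.

**3. What should she commission?**

She should request individual glass chambers vented through two isopropanol traps, then two 1 N NaOH traps, on wet ice throughout. She should add the trapped radioactivity and apply the correction only if absorption remains below 80%.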